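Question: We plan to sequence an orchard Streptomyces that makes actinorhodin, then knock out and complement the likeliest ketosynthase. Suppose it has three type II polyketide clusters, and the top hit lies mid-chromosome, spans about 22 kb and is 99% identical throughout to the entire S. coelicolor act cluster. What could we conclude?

Best answer: You would be choosing among related clusters by similarity, which can mislead when moderate matches cover only conserved genes, probably because those mostly reflect lineage. In that setting, a lower-scoring cluster with a complete synthase and the distinctive tailoring genes would be the first candidate for the whole molecule. Experience varies between labs, so such assignments have to be checked.

Your match, however, would be nearly exact across a complete, experimentally verified cluster, tailoring genes included. The genes that determine the product are already in the comparison. You could conclude that this is very likely your actinorhodin cluster. Take the top hit, and confirm it with the knockout and complementation you already intend.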